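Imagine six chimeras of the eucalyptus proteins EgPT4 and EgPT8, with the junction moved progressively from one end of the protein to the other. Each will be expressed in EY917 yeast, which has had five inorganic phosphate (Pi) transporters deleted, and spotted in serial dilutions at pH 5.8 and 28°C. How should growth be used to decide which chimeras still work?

Start from what produces a visible spot. With Pi as the only source, cells must import enough to sustain repeated division. Zero uptake and insufficient uptake therefore both give a blank.

Now supply 1 mM glycerol-3-phosphate (G3P) as well. All strains can grow, so the readout becomes the advantage over the empty vector. EgPT4 rescues on Pi alone, whereas EgPT8 shows its advantage only once G3P is present. That pattern, judged by eye, has no second example yet, but a chimera could inherit it.

Basal growth might be exposing weak Pi transport, or the protein might aid G3P use. To ask whether Pi matters, remove it and keep the G3P.

The design thus needs three media: Pi, Pi plus G3P, and G3P. Spot equal densities of starved cells, with both parents and the vector on each plate, and compare at three and six days.

Count Pi-only rescue as activity, verify Pi-dependent advantages on mixed plates by tracer uptake, and leave the substrate undecided where G3P alone gives an equal advantage. With working controls, score only chimeras lacking any advantage as having no detectable activity.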